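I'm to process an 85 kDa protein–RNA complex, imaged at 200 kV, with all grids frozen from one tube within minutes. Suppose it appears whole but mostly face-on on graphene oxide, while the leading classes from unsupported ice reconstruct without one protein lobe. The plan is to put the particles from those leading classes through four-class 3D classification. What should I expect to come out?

RNase in the stock would be most people's first thought, but that tube also supplies the whole complexes on the support. What bothers me is that the input has already been filtered for being typical. When noisy observations are pooled into a few groups, the abundant type defines the good groups, and scarce types are absorbed or thrown out. My leading classes are that abundant type. I'd therefore expect variations on a lobeless map, and could wrongly decide that nothing survives intact in open holes.

For a small protein, a truncated map can conceal complete particles whose views complement those on graphene oxide. The evidence is thin, and for an RNA complex it's only a suspicion. To settle it, I'll restore the rejected particles, remove the crowded lobeless classes, and classify the rest repeatedly in 2D with more classes. I won't leave that decision to 3D classification, which may sort them less cleanly. Using the supported images to recognise the lobe, I'll keep classes that show it along with secondary structure, and merge if they fill the angular gaps. If they're absent or just face-on again, I'll request a trial at 30–35° tilt and see whether the map improves despite the lost signal.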